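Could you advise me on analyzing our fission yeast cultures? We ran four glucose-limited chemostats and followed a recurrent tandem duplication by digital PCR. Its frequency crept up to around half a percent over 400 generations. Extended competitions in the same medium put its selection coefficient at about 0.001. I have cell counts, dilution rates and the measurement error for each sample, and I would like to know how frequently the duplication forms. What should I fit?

Most people would start with a Wright–Fisher model at the matched effective population size, and you should too. Its severalfold overestimate of formation rates in chemostats is a concern under strong selection, around s = 0.1. Your duplication's advantage is a hundred times smaller, where Wright–Fisher does about as well as an explicit chemostat model. Fit each vessel separately, include your measurement error, and report the rate and interval uncorrected. Evidence across vessel configurations is limited, so for reassurance you could fit simulated chemostat data with a known rate.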